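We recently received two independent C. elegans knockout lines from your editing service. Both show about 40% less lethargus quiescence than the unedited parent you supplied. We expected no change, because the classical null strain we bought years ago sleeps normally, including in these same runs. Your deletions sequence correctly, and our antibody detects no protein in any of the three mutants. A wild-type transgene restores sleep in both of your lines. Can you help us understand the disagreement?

The sleep defect in your new lines is very likely real, given two independent deletions and transgene rescue. Our best guess is that the classical strain carries a suppressor, either from the original mutagenesis or acquired over years of culture. Genotype all four strains and any crossing males for fln-2(ot611), an X-linked variant in some stocks. It is a candidate for masking the lethargus defect in stock ceh-17(np1), though unproven, so finding it only in your classical strain would give you a lead to follow through the crosses below.

Alternatively, the classical allele may retain some function, since your antibody could miss a truncated protein, another isoform or low expression. Less likely, if it contains a premature stop, decay of its transcript could upregulate related genes that compensate. Start by mapping the lesion and antibody epitope against the known isoforms, and resequence the allele in your stock.

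Then outcross the classical strain to the parent we supplied and score several independent homozygous mutant lines alongside wild-type siblings. If reduced sleep appears in some mutant lines, that supports a suppressor, which four to six outcrosses should remove unless it is closely linked. Freeze the old stock first, as that suppressor could be worth mapping.

If they all sleep normally, the clearest test is to make our deletion in the classical strain, removing the old lesion. Continued normal sleep points to the background, whereas reduced sleep implicates the old allele. In that case, use RT-PCR to look for exon skipping and qPCR for upregulated paralogues. Meanwhile, you can reasonably proceed with the new lines and their matched parent.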